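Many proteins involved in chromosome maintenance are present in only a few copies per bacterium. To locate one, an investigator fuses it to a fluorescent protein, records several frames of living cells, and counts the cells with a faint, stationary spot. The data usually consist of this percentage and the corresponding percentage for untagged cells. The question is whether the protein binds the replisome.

Untagged cells are an insufficient baseline. Even when they score below 1%, unfused fluorophore can produce stationary, fork-like spots in roughly 30% of cells. Findings vary among laboratories, so measure this yourself by expressing the fluorophore alone from the target's transcription and translation signals. Only a reproducible excess over that strain supports binding, and the excess should disappear in non-replicating cells before you link it to replication. Establish your detection limit with replisome subunits of known copy number. If there is no excess, report that binding was not detected at that limit.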